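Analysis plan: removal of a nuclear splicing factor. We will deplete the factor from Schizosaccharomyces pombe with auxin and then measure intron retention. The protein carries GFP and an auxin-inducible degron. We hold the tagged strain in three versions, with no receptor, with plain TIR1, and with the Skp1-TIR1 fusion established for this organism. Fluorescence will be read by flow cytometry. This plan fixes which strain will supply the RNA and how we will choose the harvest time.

The usual approach is to take the Skp1 fusion because tethering should help the ubiquitin ligase assemble. Its flaw is that this reasoning does not hold in every host. In Saccharomyces cerevisiae, fusing Skp1 to rice TIR1 can slow degradation, so that nuclear clearance takes about two hours instead of tens of minutes, although the baseline is better preserved.

Our cells are fission yeast, where the fusion improves depletion. The budding yeast exception does not apply, and we will use the fusion strain as usual.

1. We will subtract the background of untagged cells from every fluorescence reading F.
2. Before adding auxin, we will calculate leak = 1 − F(receptor)/F(no receptor).
3. We will add auxin in early log phase and follow F(t)/F(0), treating the receptor-free strain in parallel.
4. We will harvest RNA at the first time point at which the signal has reached its floor.

Intron retention will be compared with that in the auxin-treated, receptor-free strain. We will also compare untreated tagged and untagged cells to check the tag itself.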